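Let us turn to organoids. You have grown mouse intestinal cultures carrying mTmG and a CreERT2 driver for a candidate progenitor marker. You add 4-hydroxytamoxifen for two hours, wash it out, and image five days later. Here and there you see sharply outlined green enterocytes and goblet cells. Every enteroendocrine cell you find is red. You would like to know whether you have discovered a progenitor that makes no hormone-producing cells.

Ask yourselves what a red cell means. Perhaps its ancestor never expressed the driver. Or perhaps its ancestor did, and two hours was too short to rearrange the reporter. How often that second thing happens depends heavily on the allele. Two Rosa26 reporters can be an order of magnitude apart, and a crisp signal gives you no clue which kind you own.

To find out, derive cultures from driver-positive littermates carrying either mTmG or R26R-EYFP. Pulse them side by side from one drug dilution, keeping vehicle-only wells to reveal leak. Dissociate some wells and use the cytometer to find the share of live cells that switched. Work out the ratio between reporters within each run, and do several runs. Evidence from other drivers is too narrow to predict the winner or supply a correction factor.

Stain the remaining wells with anti-GFP and chromogranin A, and ask what proportion of labeled cells are endocrine. If the more efficient allele reveals them, and a second marker agrees, your apparent restriction came from the reporter.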